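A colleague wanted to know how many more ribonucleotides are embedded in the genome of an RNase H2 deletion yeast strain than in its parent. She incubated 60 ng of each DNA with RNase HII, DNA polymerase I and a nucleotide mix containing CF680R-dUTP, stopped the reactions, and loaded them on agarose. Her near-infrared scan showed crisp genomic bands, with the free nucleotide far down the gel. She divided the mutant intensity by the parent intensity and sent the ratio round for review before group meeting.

Repeat the labeling, and pass every stopped reaction through a P30 gel-filtration spin column before loading it. CF680R-dUTP stocks can carry fluorescent impurities that migrate with genomic DNA on agarose, so a crisp band far from the free nucleotide does not prove incorporation. The column holds back small molecules and lets the DNA through.

Each of her bands may contain true signal S plus impurity signal B. Her intensities are therefore upper bounds, and her ratio is pulled toward one. If B equaled the parent's true signal, a real fivefold difference would read as threefold. A dye standard curve cannot correct this.

The repeat should go as follows.

1. Keep CF680R-dUTP, which suits inputs below 100 ng. Atto680-dUTP is an option at 100–500 ng.
2. For each strain, digest and label in one tube, and prepare a matched tube without RNase HII. Add no-polymerase and no-DNA controls containing the full amount of dye.
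3. Put all samples and controls through columns, and run unpurified duplicates of the controls to test this dye batch. The no-DNA lane reveals comigrating impurities, while the no-polymerase lane also reveals material sticking to DNA. Both should be nearly blank after cleanup. If they are not, purify again.
4. Measure the DNA after cleanup, since recovery varies, and include a dye calibration in the gel.
5. Calculate dye per microgram as (sample intensity − no-polymerase intensity) / (calibration slope × micrograms of DNA in the band). Subtract the value without RNase HII to exclude preexisting nicks.
6. Confirm linearity by mixing mutant and parent DNA in several proportions at constant total mass.

She should report relative values unless she calibrates with DNA of known nick density, because one nick can receive several labels. The evidence for these impurities comes from one laboratory and does not establish their share of the signal, so her own controls must supply that figure.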